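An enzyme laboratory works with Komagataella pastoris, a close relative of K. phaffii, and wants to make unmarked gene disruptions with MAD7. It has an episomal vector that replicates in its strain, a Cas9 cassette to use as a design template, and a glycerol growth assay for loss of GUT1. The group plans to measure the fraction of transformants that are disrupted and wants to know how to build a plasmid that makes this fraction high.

Test coding sequences and nuclear localization signals as pairs. The disrupted fraction depends on nuclear nuclease, which depends jointly on production and import, so neither part can be ranked alone. In K. phaffii, Cas9's SV40 signal usually leaves human-codon MAD7 nearly inactive, while that yeast's Set7 signal works far better, by an amount that varies severalfold between human optimizations. Transfer to your species is unproven. Therefore, fuse several exact coding sequences to each signal separately, hold the guide constant, score 40–70 random colonies per pair, confirm by sequencing, and keep the best pair unchanged.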